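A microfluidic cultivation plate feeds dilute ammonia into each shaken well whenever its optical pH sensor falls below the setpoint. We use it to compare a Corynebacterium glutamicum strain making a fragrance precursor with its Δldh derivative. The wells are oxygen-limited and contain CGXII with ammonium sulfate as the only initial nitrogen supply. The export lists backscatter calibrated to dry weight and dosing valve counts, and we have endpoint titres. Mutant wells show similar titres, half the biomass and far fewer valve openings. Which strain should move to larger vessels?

The low valve count matters, because every opening also delivers nitrogen. For n pulses of volume v and ammonia molarity c into culture volume V, with matching volume units:

Added nitrogen (g/L) = 14 × n × v × c / V.

Acid production sets n, and deleting ldh lowers acid production. Backscatter consequently compares differently fed cultures, so it cannot isolate a redox defect.

It follows that the comparison needs a supplement independent of the valves. Urea can restore near-parental growth, perhaps through nitrogen, perhaps through CO2 supporting succinate formation. Because evidence is sparse, check directly. Fill replicate wells with each strain, with and without 5 g/L filter-sterilised urea. Keep ammonium sulfate, shaking, gassing and volume equal, and provide acid for any early pH rise.

If biomass is recoverable, the useful screening quantity is endpoint titre divided by dry biomass. Here it is doubled with no loss of titre, so advance the mutant alongside its parent. Once growth is restored, let fed-batch titre, yield and volumetric productivity in that same medium decide, expecting less than a twofold lead.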